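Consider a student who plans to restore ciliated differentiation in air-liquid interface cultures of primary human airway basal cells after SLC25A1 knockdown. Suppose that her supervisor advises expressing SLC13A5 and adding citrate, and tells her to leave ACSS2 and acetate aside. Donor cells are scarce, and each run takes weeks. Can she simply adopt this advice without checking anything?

She can rely on the choice of treatment, because her system is the one in which it is established. Basal cells are nearly devoid of SLC13A5, and providing both this uptake protein and citrate recovers a portion of the lost ciliated differentiation. ACSS2 overexpression with acetate aggravates the loss, even though the enzyme increases total acetyl-CoA in basal cells. She need not spend scarce cells comparing the two strategies.

She does need to show that her own cells take up the citrate, since that confirmation is part of the procedure. A weakly expressed construct could otherwise be mistaken for a negative biological result. An acetyl-CoA assay is no substitute, because an increase says nothing reliable about whether cell fate has been restored.

The economical design has donor-matched scramble, knockdown, knockdown with SLC13A5, and knockdown with SLC13A5 and citrate. Only the last of the knockdown groups should improve, and it should be expected to fall short of scramble. She should adopt the advice, measure intracellular citrate early, and read ciliated area and FOXJ1 mRNA after some three weeks.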